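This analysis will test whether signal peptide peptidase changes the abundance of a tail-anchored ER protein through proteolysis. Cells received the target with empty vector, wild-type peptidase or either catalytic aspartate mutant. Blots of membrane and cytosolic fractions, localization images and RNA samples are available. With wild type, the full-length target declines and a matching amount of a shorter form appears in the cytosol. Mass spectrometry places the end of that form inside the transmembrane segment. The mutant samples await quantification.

Aspartate mutants can mislead when a protease binds and protects an uncut partner, because the mutations may remove protection together with catalysis. That concern is greatest when intact protein accumulates and no product is seen. Here, the missing protein reappears as a fragment cut within the membrane, which accounts for the change in abundance. The standard comparison of wild type with aspartate mutants is therefore appropriate, and the analysis will proceed as follows.

1. We will confirm that both mutants reach the ER and are expressed at levels comparable to wild type.

2. We will check membrane and cytosolic markers to verify clean fractionation, and use only exposures within the linear range of detection.

3. We will quantify the full-length and shorter bands, subtract background, normalize to loading controls and express both per equal number of cells.

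4. For each sample, we will calculate the cleaved fraction as fragment/(fragment + full-length). We will also express full-length target relative to the vector sample from the same experiment.

5. We will compare wild type with vector and with each mutant, treating independent transfections as replicates and reporting differences with 95% confidence intervals. Vector samples will define the background from endogenous peptidase.

6. We will measure target mRNA to check that unequal expression does not contribute to the differences.

If both mutants leave the full-length protein and cleaved fraction near vector values, with comparable mRNA, we will conclude that the peptidase lowers the target by cleaving it. If a mutant yields fragment above background, we will verify the construct and consider another protease before assigning the cut. The conclusion will apply to co-expressed proteins, and any claim about normal physiology will require examining the endogenous target.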